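A selection rule written for familiar cases will repeatedly exclude the same unfamiliar ones, and feeding it more material cannot bring them back.

In glycopeptide mass spectrometry, one default workflow exports a sugar modification to its reference library only if a standard database lists it. Other sugars are identified and then dropped. Coverage reads low, and extra runs meet the same barrier.

In genome assembly, requiring end-to-end overlaps excludes true bridges across repeats, whose tips may derive from another location. The gaps become closable when strong local matches are admitted, the disagreeing tips trimmed and the joins checked with paired reads.

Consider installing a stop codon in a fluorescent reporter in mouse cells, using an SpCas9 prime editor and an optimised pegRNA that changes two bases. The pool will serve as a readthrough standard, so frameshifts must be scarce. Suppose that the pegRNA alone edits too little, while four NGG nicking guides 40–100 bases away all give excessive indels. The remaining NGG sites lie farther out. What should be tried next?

Ordering more NGG guides resembles adding spectrometer runs, since the rule stays unchanged. Every one would still nick unedited DNA and permit simultaneous nicks. We might abandon second nicks without ever trying a PE3b guide, which overlaps the edit and acts mostly after it is installed.

The appropriate relaxation is a particular fact about SpCas9: it recognises NAG weakly, and this can provide a useful PE3b nick. Unlike the dropped sugars, however, these guides have not already been shown to be real hits. The evidence is narrow, and like the assembly joins they need verification.

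Search the edited sequence opposite the pegRNA protospacer for NAG as well as NGG, with no minimum nick distance. Prefer a newly created PAM, or a protospacer changed within about ten bases of its PAM. Sequence replicates alongside untreated and pegRNA-only samples. Of the guides that increase editing within the indel limit, select the one with the highest ratio of correct edits to indels.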